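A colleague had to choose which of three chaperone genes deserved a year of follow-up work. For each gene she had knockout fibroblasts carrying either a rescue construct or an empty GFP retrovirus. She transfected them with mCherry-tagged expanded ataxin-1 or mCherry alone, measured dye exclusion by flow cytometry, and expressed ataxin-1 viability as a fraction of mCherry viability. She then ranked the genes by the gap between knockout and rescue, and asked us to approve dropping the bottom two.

Recalculate every construct, mCherry included, against its own line's reagent-only wells before dropping any gene. A chaperone knockout may die from having to overexpress any protein at all. Its mCherry viability then falls along with its ataxin-1 viability, and the quotient looks healthy. The gene whose loss leaves cells most fragile could end up last on her list.

Suppose a knockout and its rescue both score 0.8 against mCherry, but mCherry itself halves survival in the knockout alone. Their overall viabilities are 0.4 and 0.8, so her ranking would record a twofold rescue as no gap.

If the necessary wells are missing, she should repeat the experiment as follows.

1. Give each line reagent without DNA, mCherry, normal-length ataxin-1 and expanded ataxin-1. Use the actual transduced lines, adding wild-type and untransduced knockout cells where available, because a GFP vector can change what a knockout tolerates.
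2. Read viable fractions, V, at times that include 48 hours. Gate transfected samples on mCherry, omit that gate for reagent-only samples, and confirm that the conclusions survive identical gating throughout.
3. Compare raw reagent-only values for unequal reagent damage, then calculate V(construct) / V(reagent only) within each line.
4. Keep the mCherry denominator only if mCherry scores near one everywhere. Otherwise, rank on the reagent-normalised gap, with both controls displayed alongside.
5. Split each score into [V(expanded) / V(mCherry)] × [V(mCherry) / V(reagent only)] to see where rescue acts.

That split also shapes the follow-up. Rescue of control toxicity points towards general expression stress, whereas a project on the expansion needs a difference between the two ataxin-1 lengths. Evidence for toxic controls is limited to one gene in immortalised fibroblasts, so her order may stand, but these wells will tell her before she commits the year.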